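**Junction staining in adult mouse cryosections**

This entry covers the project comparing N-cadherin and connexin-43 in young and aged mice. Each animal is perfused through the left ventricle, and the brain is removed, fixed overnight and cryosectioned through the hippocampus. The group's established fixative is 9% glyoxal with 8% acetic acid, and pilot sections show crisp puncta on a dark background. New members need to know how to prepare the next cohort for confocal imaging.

1. Confirm which organ you are collecting. In mouse heart, acetic acid can severely weaken junction staining, and this strong mixture shrinks the muscle, so cardiac work starts with plain 3% glyoxal in PBS. This project collects brain, where acidified recipes work well.
2. Make the established fixative with its acid included, because the pilot shows that it suits these antibodies.
3. Fix, cryoprotect and section both age groups on the same schedule, so that handling does not mimic aging.
4. Stain and image as usual, including a section without primary antibody to check background.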